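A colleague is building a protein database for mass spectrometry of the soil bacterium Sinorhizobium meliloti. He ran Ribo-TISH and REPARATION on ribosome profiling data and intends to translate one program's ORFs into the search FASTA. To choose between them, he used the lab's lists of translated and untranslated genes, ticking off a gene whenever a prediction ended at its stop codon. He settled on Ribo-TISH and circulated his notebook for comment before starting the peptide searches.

The notebook does not yet support that choice. A database search can identify only peptides contained in its entries, and Ribo-TISH's bacterial calls are mostly short stretches within genes. An in-frame stretch earns a tick however little of the protein it encodes, because it runs to the same stop. His database could seem to include a protein while lacking most of its peptides. He should redo the selection as follows.

1. He should export the labels and both prediction sets as BED files of coding coordinates on the same assembly.

2. The essential change is to require that a gene and one prediction each cover at least 70% of the other, on the same strand. He can run `bedtools intersect -u -s -f 0.7 -r -a translated_cds.bed -b predicted_cds.bed | wc -l` for each program. Dividing by the number of translated genes gives sensitivity.

3. He should rerun with `-f 0.01` and `-f 0.9` and record all three values. The first shows whether anything was called at a locus, and the last shows whether its length was nearly right. For a fragment-prone caller, the loose value can be around ten times the 70% value.

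4. If there is a large gap, he should browse genes that pass only at 1%, distinguishing nested fragments from overlapping neighbors.

5. Because the wrong frame gives the wrong protein, he should also require the overlapping prediction to share the gene's stop.

6. He should apply that rule to the untranslated genes and take the unmatched fraction as specificity. Predictions outside both labeled sets stay unscored, since their status is unknown.

He can then choose using sensitivity and specificity at 70%. That cutoff is a working convention, and the extent of truncation may vary with organism and settings, so his own comparison should decide. Even a passing call does not establish the protein's exact N-terminus, and any apparent internal ORF would need further evidence, such as initiation-site profiling.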